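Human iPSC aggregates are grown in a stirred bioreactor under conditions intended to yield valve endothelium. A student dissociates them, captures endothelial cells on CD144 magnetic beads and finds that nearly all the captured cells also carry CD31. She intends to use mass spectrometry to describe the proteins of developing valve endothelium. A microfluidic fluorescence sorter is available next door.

1. Does the bead eluate suit her purpose?

It does not yet, because the beads capture vascular and endocardial cells alike. A lysate pools proteins just as it pools RNA, so vascular proteins would be credited to valves and endocardial proteins would be diluted.

2. How should she refine it?

She should stain the unfixed cells for LEPR and CLDN5 with antibodies to extracellular regions, checking CLDN5 detection on known vascular cells. On the microfluidic sorter, she should gate viable endothelial singlets, set fluorescence-minus-one cutoffs and recover the LEPR+ CLDN5− population. The CLDN5+ population supplies a matched vascular proteome. NPR3 cannot replace LEPR, since it would recover chamber endocardium while rejecting valve endothelium.

3. What must she establish before interpreting the spectra?

Support for this sort comes from a single line and protocol, so she must test it on her aggregates. By qPCR, both populations should contain CDH5, with LEPR and ADGRG6 higher in the selected cells and CLDN5 and A2M lower. Even then, claiming valve identity requires benchmarking against primary valve cells.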